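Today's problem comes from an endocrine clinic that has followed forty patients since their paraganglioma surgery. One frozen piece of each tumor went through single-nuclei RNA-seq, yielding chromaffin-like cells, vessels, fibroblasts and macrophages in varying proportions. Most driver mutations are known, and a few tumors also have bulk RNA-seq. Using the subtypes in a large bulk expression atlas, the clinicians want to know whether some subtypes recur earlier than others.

Notice those varying proportions. The recurrence analysis needs a subtype for each patient, and normal cells can change that label. You might sum every nucleus because the atlas used whole tissue. But tissue pieces differ, some nuclei survive isolation better, and cells hold unequal amounts of RNA. Your sum need not recreate bulk tissue, and a macrophage-rich sample can drift toward macrophage-rich references. That patient then lands on the wrong recurrence curve.

So the step that matters most is to build the primary profile from neoplastic nuclei alone. Find them by markers and inferred copy-number changes. Drop stromal, immune and adjacent normal cells, including diploid sustentacular cells. Sum raw counts per tumor, without integrating by patient, which can erase genotype differences. Record the neoplastic fraction and keep an all-nuclei sum for comparison.

Next, quantile-normalize each set to the atlas's log-scale distribution. Fit each atlas gene against batch and genotype, giving zero weight to samples of unknown genotype or mostly normal tissue. Across your genotyped tumors, average observed minus expected expression for each gene, and subtract that offset from every profile in the set.

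Take the variable genes that defined the atlas clusters, imputing missing ones from the mean of about 15 nearest bulk samples by cosine distance. Center as the atlas did, project into its fixed embedding, and read off the neighbors' labels. A cluster defined by adjacent normal tissue counts as contamination.

If your two profiles disagree, favor the neoplastic one and see which normal cells were plentiful. If tumor nuclei are scarce, resample them and leave unstable calls unassigned.

Results from other labs are mixed, and this can fail for subtypes defined mainly by stroma or immune cells. So test both constructions against your bulk pairs, and check markers and centroid correlations. Genotype agreement is partly circular here. Only then draw your recurrence curves.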